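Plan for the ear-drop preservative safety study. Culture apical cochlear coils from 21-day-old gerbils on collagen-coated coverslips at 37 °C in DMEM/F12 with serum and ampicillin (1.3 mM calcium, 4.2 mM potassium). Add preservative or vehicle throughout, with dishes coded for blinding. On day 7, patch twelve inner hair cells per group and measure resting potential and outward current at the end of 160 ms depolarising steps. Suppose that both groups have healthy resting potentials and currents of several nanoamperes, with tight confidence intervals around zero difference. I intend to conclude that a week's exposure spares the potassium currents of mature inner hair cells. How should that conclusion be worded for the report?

Your comparison is protected against several ordinary problems. Coding the dishes limits biased cell selection, ampicillin lacks the hair cell toxicity of aminoglycosides, and the calcium and potassium levels are reasonable for the basolateral membrane. Twelve cells can be enough when intervals are tight, provided the analysis respects which animals they came from. Patching samples only survivors, but that is acceptable for a claim about currents that says nothing about survival.

The larger assumption is that a cell which was mature at dissection is still mature on day 7. At 21 days, gerbil inner hair cells carry a large, fast BK current and a KCNQ current active at rest, alongside slower delayed rectifiers. Your cells then spend a week with severed innervation, no endolymph and no normal sound-driven input. Channel expression and clustering need maintenance, so the cells could plausibly lose their mature currents in both groups while remaining perfectly viable.

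Would your measurements reveal that? Probably not. Immature inner hair cells also have negative resting potentials and can produce nanoamperes of delayed rectifier current. By 160 ms, fast and slow components are summed, so a large total does not establish that BK is present. If culture had removed it, even a preservative that abolished BK in a living ear could give your tight zero difference. The vehicle group cannot settle this, because it shares the same week in culture. The distinguishing evidence lies in the first millisecond or so of the step, where BK activates well ahead of the slow current.

Write: "In inner hair cells explanted from 21-day-old gerbils and cultured for seven days, preservative did not detectably alter resting potential or total outward current at 160 ms relative to vehicle [differences, confidence intervals]. Retention of mature currents, including fast BK current, was not established, so their sparing cannot be inferred." Loss of maturity in culture is an unproven but substantial risk, and I am confident this endpoint cannot exclude it.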